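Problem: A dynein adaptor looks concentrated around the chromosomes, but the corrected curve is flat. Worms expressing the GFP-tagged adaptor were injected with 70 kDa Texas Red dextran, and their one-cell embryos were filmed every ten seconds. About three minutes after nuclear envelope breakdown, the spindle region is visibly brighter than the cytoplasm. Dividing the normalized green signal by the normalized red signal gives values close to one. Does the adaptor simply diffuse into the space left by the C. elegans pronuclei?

Likely cause: Dextran itself collects in the spindle region once the envelope breaks down. A reference enriched f-fold makes the quotient f-fold too low, so a 1.5-fold rise in dextran would completely hide a 1.5-fold rise in the adaptor. Another dextran size is unlikely to help, because different sizes accumulate with similar timing.

Remedy: Change the polymer to polyethylene glycol (PEG), which does not accumulate there.

1. Obtain nonreactive rhodamine-PEG large enough to stay outside intact pronuclei. PEG is bulky for its mass, so try 20–40 kDa for a 70 kDa protein.
2. Inject the gonad and wait at least three hours.
3. Image the tracer alone. Its spindle-to-cytoplasm ratio should begin low and settle near one. If it climbs clearly higher, change the dye or polymer.
4. Compare the plateau with free GFP in separate embryos. GFP enters intact nuclei, so it checks only the final level.
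5. Film the adaptor with PEG and align recordings by tracer entry. Measure mean spindle intensity, S(t), with centrosomes masked.
6. For each channel, calculate N(t) = S(t)/B, where B is mean embryo intensity before pronuclear growth. If those frames are missing, use concurrent cytoplasmic intensity for both channels.
7. Plot both curves. After PEG levels off, calculate E(t) = N_adaptor(t)/N_PEG(t). Values above one indicate enrichment beyond passive entry.
8. Report N and E together, and recheck the tracer if they differ much.

Cautions: Exceeding PEG does not establish specific binding, since dextran does so too. Keep the old movies as a comparison for nonspecific accumulation. Evidence for the difference between the polymers is limited, and its mechanism is unknown. The PEG size and the division are reasoned suggestions, so do not skip steps 3 and 4.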